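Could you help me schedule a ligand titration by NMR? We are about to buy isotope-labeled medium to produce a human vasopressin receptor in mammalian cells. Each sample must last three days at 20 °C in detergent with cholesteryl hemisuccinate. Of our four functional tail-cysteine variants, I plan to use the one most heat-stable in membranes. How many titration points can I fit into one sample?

That depends on its lifetime in detergent, so settle the construct first. Your membrane favorite may lack a palmitate it needs once purified, and a lower-ranked variant may outlast it. Purify unlabeled wild type and all four variants into matched NMR buffer. Follow background-subtracted activity as A(t)/A(0) for three days at 20 °C, and choose from those curves. Locate palmitate by tandem mass spectrometry, omitting reduction and alkylation, and preserve that site. Then divide the time the winner stays acceptably active by the time each titration point takes.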